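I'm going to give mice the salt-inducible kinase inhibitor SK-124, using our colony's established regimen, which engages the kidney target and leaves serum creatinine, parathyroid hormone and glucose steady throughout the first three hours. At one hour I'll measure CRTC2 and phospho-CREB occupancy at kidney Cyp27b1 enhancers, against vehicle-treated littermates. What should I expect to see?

Many would worry that an hour is too early, since the mRNA peaks later, but you're measuring occupancy, which responds by then.

The subtler question with any injected agent is whether effects in other organs contribute to the result. Liposomes intended to remove abdominal macrophages, for instance, also strip them from the liver, confusing which loss mattered. The equivalent here would require a rise in parathyroid hormone, the pathway's upstream signal. Another inhibitor, YKL-05-099, can cause one, probably explaining its strong phospho-CREB response. Labs report that inconsistently, so you would check it for any uncharacterised regimen.

Yours already holds the hormone steady through harvest, so you can predict from the intracellular pathway. Inhibiting these kinases frees CRTC2 without switching on protein kinase A. Expect clear CRTC2 recruitment with little change in phospho-CREB. Go ahead at one hour, and divide the normalised treated signal by vehicle at each enhancer.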